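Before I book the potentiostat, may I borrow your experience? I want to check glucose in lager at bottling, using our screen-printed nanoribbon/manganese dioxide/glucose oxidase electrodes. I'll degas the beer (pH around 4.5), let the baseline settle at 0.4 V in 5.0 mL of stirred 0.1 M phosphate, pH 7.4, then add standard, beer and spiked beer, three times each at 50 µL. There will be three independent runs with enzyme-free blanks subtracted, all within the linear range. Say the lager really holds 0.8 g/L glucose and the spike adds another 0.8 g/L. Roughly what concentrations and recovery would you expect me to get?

My first thought is that you're putting six portions of acidic beer into the same cell after calibrating it. Both glucose oxidase and the manganese dioxide response depend on pH, so a drift would make the later steps differ from the standards. Let me see whether there's enough acid to do that.

You have 5.0 mL of 0.1 M phosphate, which is 500 µmol, at a pH where it buffers well. Beer and spiked beer together add 300 µL. Degassed lager needs very roughly 10–30 mmol of base per litre to reach pH 7.4, so you're adding about 3–9 µmol of acid. That lowers the pH by only around 0.01–0.03 by the final addition, too little to make a noticeable difference to the electrode. The buffer is ample.

Now for the signal. Glucose at 0.8 g/L is about 4.4 mM, and each addition is diluted roughly a hundredfold. Each beer portion therefore raises the cell concentration by about 8 mg/L, or a little over 40 µM, and each spiked portion by twice that. The volume grows from 5.00 to 5.45 mL over the nine additions, so use the actual volumes in your calculation. Your enzyme-free blanks account for the direct oxidation of polyphenols and similar compounds, and you're within the linear range, so the corrected steps should track glucose.

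I'd expect **about 0.8 g/L for the lager, about 1.6 g/L for the spiked lager, and recovery close to 100%**, calculated as (1.6 − 0.8)/0.8. As a rough allowance for printed electrodes and small pipetted volumes, individual runs might scatter by 5–10% in concentration, with recoveries of around 90–110%. I'd book the potentiostat and run it as planned.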